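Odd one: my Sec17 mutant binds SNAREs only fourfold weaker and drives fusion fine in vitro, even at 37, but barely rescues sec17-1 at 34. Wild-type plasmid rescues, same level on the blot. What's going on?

My best bet is competition from Sec17-1, which may persist at 34 and still occupy SNAREs. Wild type would displace it, but a weaker binder could lose despite equal expression, and your fusion assay has no such competitor. Your blot and 37 degree result argue against simple instability.

I'd consider these causes, in order:

1. The resident protein competes. This doesn't happen with every ts allele, so check by shuffling your mutant into a sec17 deletion on 5-FOA. Good growth at 34, lost when you add sec17-1 back, points to competition. A defect that persists belongs to the mutant.

2. The mutant poorly supports Sec18 in disassembling cis-SNARE complexes, which fusion reactions starting with separate SNAREs barely need. Up to four Sec17 molecules cooperate on each complex, so a modest binding defect can be amplified, and Sec18 activation could also be impaired. Add Sec18 and Mg-ATP to preassembled complexes, ideally on liposomes, and follow SNARE release over time, with a no-ATP control.

3. Your assay is saturated with Sec17. Fourfold weaker binding can vanish at high concentration yet matter in cells, where many complexes compete for it. Titrate both proteins in twofold steps from about 1 µM to 10 nM and compare initial rates.

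4. The defect is worse on another SNARE complex. If you use vacuolar SNAREs, remember that growth depends on the secretory ones. Repeat the binding with an ER-Golgi or exocytic set, and look for ER-form CPY accumulating after a shift to 34.

I'd start with the shuffle, spotting CEN and 2 micron versions in both hosts at 25, 30 and 34, alongside wild type and, in sec17-1, empty vector. Rescue by extra mutant protein fits either competition or an affinity problem, whereas no improvement in either host points towards defective Sec18 coupling. Keep the high-copy wild-type control, because excess Sec17 can itself inhibit growth. Run the disassembly titration meanwhile, as it tests the second and third explanations together.

If purified disassembly looks normal but the shuffled strain grows poorly, immunoprecipitate a SNARE such as Sed5 or Sso1 from those cells after a shift and check whether more of its partners come down. Also, if your blot used anti-Sec17, compare against empty vector, since Sec17-1 could be masking low mutant levels.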